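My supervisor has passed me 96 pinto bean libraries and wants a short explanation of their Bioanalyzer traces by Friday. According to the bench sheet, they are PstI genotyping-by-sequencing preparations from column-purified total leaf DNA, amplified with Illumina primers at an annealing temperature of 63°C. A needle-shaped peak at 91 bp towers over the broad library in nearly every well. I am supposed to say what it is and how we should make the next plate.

A quick report would say "primer dimer" and wrongly rule out the plant as the source. Being too small to hold two adapters and an insert means little if primers can sit down directly on partly matching DNA. For bean and PstI, my label should be "probable off-target mitochondrial amplicon." Without its sequence, I cannot state its structure or prove mispriming.

I can test its origin by repeating the preparation on mitochondrial, chloroplast, nuclear and total DNA alongside lambda and water. Signal from just the mitochondrial and total samples would support me, whereas signal in either negative control would suggest reagents.

For the next plate, I want less of that template. Ground, frozen young leaves will go into 0.5% Triton X-100, 1% beta-mercaptoethanol, 50 mM NaCl and 100 mM Tris-HCl (pH 8) to break the organelles. I will extract only the nuclei that settle in 10 minutes at 200 g.

I also want stricter priming. With primers long enough for it, I will use about 24 two-step cycles (95°C and 72°C, 20 seconds apiece), preceded by 2 minutes at 95°C and followed by 5 at 72°C. I must inspect traces before the 200 to 500 bp gel cut, which removes the peak whatever caused it.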